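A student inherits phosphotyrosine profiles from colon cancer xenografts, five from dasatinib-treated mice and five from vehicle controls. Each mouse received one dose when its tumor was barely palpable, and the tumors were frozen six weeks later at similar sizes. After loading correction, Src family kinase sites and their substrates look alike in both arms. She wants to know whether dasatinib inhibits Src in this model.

1. When can tumors collected long after dosing still show suppression?

Weeks of repeated dasatinib can leave target phosphorylation reduced for one to three weeks, despite rapid plasma clearance.

2. Should she expect that here?

No. These mice received a single dose followed by six weeks of growth. The ordinary reading applies: any inhibition has worn off, and matching profiles say nothing about the initial response.

3. What should she do next?

She should dose new tumor-bearing mice, freeze tumors within a few hours, and compare Src family phosphorylation with vehicle controls.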